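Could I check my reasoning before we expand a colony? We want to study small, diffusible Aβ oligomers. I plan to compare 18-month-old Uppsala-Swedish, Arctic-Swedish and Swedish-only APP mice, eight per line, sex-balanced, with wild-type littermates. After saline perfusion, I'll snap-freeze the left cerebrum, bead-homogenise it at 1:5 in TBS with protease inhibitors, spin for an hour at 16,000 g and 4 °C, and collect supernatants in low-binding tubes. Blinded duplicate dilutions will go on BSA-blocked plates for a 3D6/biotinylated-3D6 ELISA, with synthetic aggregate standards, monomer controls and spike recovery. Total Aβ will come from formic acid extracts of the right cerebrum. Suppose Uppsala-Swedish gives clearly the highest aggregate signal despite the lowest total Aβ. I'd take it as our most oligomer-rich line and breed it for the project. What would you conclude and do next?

I want to work out what would actually be in that supernatant. At eighteen months, much of the Aβ in these brains will be in deposits, and bead homogenisation can break those into short fibrils and fragments. An hour at 16,000 g removes large debris but can leave such pieces suspended alongside true oligomers. The 3D6 sandwich then detects anything presenting at least two accessible N-termini. It cannot distinguish a small oligomer from a fibril fragment, and larger assemblies may give more signal by binding more detection antibody.

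That matters especially because the lines carry different peptides. The Uppsala deletion promotes rapid fibril formation, and its deposits may break apart differently from compact Arctic or Swedish plaques. A line with fewer but more fragile deposits could give the highest supernatant signal and the lowest total Aβ, exactly your proposed result. The formic acid measurement cannot settle this, since it dissolves the structures you need to distinguish.

Other explanations worry me less. Both the Uppsala and Arctic changes lie well away from the 3D6 epitope, so direct loss of recognition is unlikely. Excess monomer could occupy capture sites and suppress signal in the other lines, but your dilutions and spike recovery should expose that. Low-binding tubes limit adsorption, and wild-type littermates cover background. None of these controls, however, establishes particle size.

I would conclude only that Uppsala-Swedish has the most 3D6-reactive aggregate signal remaining after a modest spin. I am fairly sure that fibril fragments pose a serious risk to your reading, although the line could still prove oligomer-rich. Before breeding, I would add one check: spin aliquots from all three lines at 100,000 g or more for an hour, separate the supernatants by size exclusion, and run the ELISA on the fractions alongside the starting extracts. I would expand Uppsala-Swedish only if its lead persists in the small oligomer fractions, and not if that lead disappears with the pellet or elutes in the void volume.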